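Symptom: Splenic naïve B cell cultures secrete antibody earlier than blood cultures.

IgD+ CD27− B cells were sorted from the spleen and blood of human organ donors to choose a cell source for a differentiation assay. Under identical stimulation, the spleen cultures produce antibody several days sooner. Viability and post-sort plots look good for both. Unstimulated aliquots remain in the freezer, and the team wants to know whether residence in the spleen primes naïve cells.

Possible cause: The splenic fraction may contain more memory cells, which respond quickly. Reanalysis with the sorting antibodies cannot reveal cells that share the selected phenotype.

Evidence is mixed even for blood. Computational CITE-seq gates can contain around three memory cells in ten, while fluorescence sorts seem far purer. The gap is unexplained, so test your own material.

Diagnosis, which matters most:

1. Sequence receptors from unstimulated aliquots of each donor and tissue.
2. Record isotype and mutations per sequence. Expect essentially unmutated IgM/IgD. Heavily mutated IgM suggests unswitched memory, but light mutation alone is inconclusive.
3. Compare the memory-like share between tissues. Do not equate bulk reads with cells, because plasmablasts contribute disproportionately.
4. If both fractions are clean, keep the existing gates and pursue the tissue effect.

Optional remedy, for demonstrated contamination:

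5. Start with CD19, IgD, IgM, CD27 and CD38. Count the mixed, memory-rich IgD− CD27− population separately, and report marker definitions.
6. Inside the naïve gate, plot CD20 against CD24, then CD21 against CD24. Draw polygons around the dense CD20-low/mid, CD24-low/mid, CD21-mid population. These boundaries have been evaluated only computationally, in blood, so expect at best a partial cleanup.
7. If splenic multi-omic data are available, annotate cells using all modalities and reproduce your gate. Label gated cells as true positives (TP) or false positives (FP). Rank extra markers with single-marker support vector machines, preferring lineage markers. On held-out donors, calculate purity as TP/(TP+FP) and recovery as TP/(all target cells).
8. Pilot the yield from both tissues. Narrow gates discard many cells, including CD21-low populations you may want.
9. Sequence again, because refinement can leave the imbalance intact.

Whenever contamination differs, include it in a sensitivity analysis or confirm the effect in single cells before concluding that the spleen primes naïve cells.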